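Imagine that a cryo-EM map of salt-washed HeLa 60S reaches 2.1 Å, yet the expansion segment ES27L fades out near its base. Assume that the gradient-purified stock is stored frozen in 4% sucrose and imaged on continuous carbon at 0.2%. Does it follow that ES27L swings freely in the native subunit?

Prepare the subunits again with about 12% sucrose in the stock and 1.2% on the grid before deciding. The reasoning runs as follows.

1. Particles align mainly on their rigid cores, so 2.1 Å says little about ES27L.
2. Averaging weakens whatever varies between particles, whether through motion or damage.
3. Frozen 60S prepared with little sucrose can aggregate and lose peripheral order, even on carbon.
4. Fading therefore need not be native.

Limited evidence supports retaining sucrose without identifying which stage needs it, so cover both. If ES27L strengthens, conclude that preparation contributed.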